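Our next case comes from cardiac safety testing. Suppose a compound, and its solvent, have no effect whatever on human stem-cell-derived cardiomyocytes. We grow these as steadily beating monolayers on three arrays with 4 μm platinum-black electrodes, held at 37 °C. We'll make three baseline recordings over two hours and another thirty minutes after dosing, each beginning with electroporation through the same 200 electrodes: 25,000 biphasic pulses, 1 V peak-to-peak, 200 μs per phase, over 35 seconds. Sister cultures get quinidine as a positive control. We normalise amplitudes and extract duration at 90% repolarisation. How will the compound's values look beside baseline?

With compound and solvent inert, any shift must come from recording or handling. Cumulative electroporation injury is the obvious candidate, since leaky cells can depolarise and change their action potentials. But the pulses act on tiny membrane patches, which generally reseal within minutes, and your sessions are at least half an hour apart. Damage sufficient to shift the fourth recording should already show across the three baselines.

The electrodes could also generate local pH changes or reactive products. Platinum black's large capacitance, the modest voltage of about ±0.5 V and the brief biphasic pulses keep that chemistry small. Variable electrical access will alter amplitude, but normalisation largely removes this if you analyse stable beats at a consistent time after poration.

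Dosing can briefly cool or disturb the medium, but thirty minutes at 37 °C should allow recovery, given ordinary humidity and pH control.

I would expect the compound's durations at 90% repolarisation to sit close to baseline, with scatter similar to that between baseline recordings and no consistent lengthening or shortening. Raw amplitudes may differ and some electrodes may drop out, while the quinidine cultures should show clear prolongation.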